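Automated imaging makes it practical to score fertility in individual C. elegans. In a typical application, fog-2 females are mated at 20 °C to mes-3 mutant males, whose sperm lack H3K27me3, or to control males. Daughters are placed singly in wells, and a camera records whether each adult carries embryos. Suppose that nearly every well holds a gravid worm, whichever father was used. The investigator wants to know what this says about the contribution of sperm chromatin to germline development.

Concluding that the daughters' functional mes-3 copy repaired the defect would credit a rescue that was never tested. Sterility from unmarked sperm reportedly requires mothers that are both mes-3/+ and homozygous fem-2(ts). Even heterozygous daughters of those mothers are mostly sterile, so suspect the fog-2 mothers and the temperature first.

Add a positive control to the imaging run. Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C, shift L4 hermaphrodites to 24 °C, and pick their GFP-positive daughters, confirming that they cannot self. Mate them at 15 °C to GFP-negative stock males raised at 15 °C, using heterozygous brothers as control fathers. Rear the offspring at 15 °C and compare fathers within each offspring genotype in at least three independent experiments.

Once unmarked sperm give high sterility and controls give little, change the feminizing mutation and rearing temperature separately, keeping the mothers' temperature history fixed. These checks matter because the background requirement was reported without comparative data. Give the maternal genotype and temperatures with every conclusion.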